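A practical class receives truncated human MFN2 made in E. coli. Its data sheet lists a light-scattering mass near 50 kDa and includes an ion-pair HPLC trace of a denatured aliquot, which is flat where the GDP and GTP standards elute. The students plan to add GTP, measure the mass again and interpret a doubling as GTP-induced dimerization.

A mass measurement counts all dimers, including any formed before the assay began.

1. When does that mislead? It misleads when MFN2 is purified with magnesium and moderate salt, which leaves it carrying host nucleotide and mostly paired already. Magnesium-free, high-salt purification is then the remedy.

2. Does this batch need that treatment? It does not. The flat trace shows that its sites are vacant, and 50 kDa corresponds to a monomer.

3. How should the class proceed? They should add GTP as planned and read a shift toward 100 kDa as induced dimerization.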